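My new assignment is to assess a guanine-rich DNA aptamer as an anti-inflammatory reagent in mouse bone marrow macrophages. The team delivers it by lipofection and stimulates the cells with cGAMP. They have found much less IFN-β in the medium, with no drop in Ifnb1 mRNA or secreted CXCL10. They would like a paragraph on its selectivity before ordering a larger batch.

Before writing "selective", I need to know whether these macrophages still make protein. In human monocytic cells, transfected G-rich DNA can shut down translation while CXCL10 escapes. I can't assume mouse cells do likewise, but preserved Ifnb1 mRNA makes it worth testing.

My groups will be untreated cells and stimulated cells given equal masses of aptamer or a guanine-to-thymine control. Each gets a viability assay.

Around eight hours after transfection, I'll add 100 µg/ml cycloheximide and separate cytosolic lysates on 10–50% sucrose gradients, looking for polysome loss at 254 nm. Four fractions will each receive equal foreign RNA before extraction and RT-qPCR. For each transcript, I'll calculate 2^(Ct_spike − Ct_target) and divide by its sum over the fractions. If polysomes collapse and Ifnb1 shifts lighter while Cxcl10 shifts heavier, the apparent selectivity is escape from shutdown.

My fallback is a puromycin blot against total protein, after ten minutes with 1 µg/ml at six hours, which reports only overall synthesis. Normal translation would send me to secretion, stability and assay interference.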